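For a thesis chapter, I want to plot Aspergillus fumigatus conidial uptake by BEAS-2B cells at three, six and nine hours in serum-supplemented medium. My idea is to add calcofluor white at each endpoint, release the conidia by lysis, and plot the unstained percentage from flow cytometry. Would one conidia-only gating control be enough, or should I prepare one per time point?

Neither will make that an uptake curve. Most conidia on these cells in serum are calcofluor-negative even at three hours, when imaging shows none inside. Controls without host cells therefore produce a large overestimate, however closely you match time and medium.

Measure location instead. Prelabel conidia with calcofluor, fix at each endpoint, and outline the cells with fluorescent wheat germ agglutinin. In confocal z-stacks covering whole cells, count only conidia inside the three-dimensional boundary. Build your chapter's curve from that count as a percentage of cell-associated conidia.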